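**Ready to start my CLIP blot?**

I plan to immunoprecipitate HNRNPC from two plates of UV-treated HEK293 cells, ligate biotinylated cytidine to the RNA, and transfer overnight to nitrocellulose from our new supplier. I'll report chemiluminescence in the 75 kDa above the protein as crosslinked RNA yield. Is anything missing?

**Best answer**

You're assuming that everything on a support arrived by the intended route, but surfaces can bind things unaided. Lignin prepared for anchoring enzymes still captures nearly all the protein when its anchoring groups are sparse, probably because the bare backbone adsorbs it. Likewise, RNA held on your membrane without a bond to HNRNPC would inflate your yield.

Add a non-crosslinked lane. Nitrocellulose can retain such RNA, by an unexplained route, usually at about 8% of the crosslinked signal and sometimes 20% or more. This varies by product, so your old supplier's performance is no guide. Use equal cell amounts, run the pair together, and compare background-subtracted signals at one unsaturated exposure. If the ratio is below roughly five, split samples across old and new membranes to see whether the non-crosslinked signal drops.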